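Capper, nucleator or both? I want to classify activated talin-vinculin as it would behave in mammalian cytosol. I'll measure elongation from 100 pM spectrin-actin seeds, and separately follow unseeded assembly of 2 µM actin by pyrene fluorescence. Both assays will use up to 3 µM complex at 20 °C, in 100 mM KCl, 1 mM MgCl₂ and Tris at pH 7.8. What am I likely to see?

Best answer: You're comparing two activities in a partial imitation of their natural surroundings. Reproducing a restraint while omitting what normally counters it can suppress an activity, and there is no reason for two activities to suffer equally. The survivor then looks like the whole story.

Your restraint is ionic screening, and the omissions are body temperature and neutral pH. With this complex, capping can persist at salt levels that abolish nucleation. You may well see slower seeded elongation, and you should expect no stimulation without seeds. You would write "capper only", reassured that the protein evidently works.

The missing nucleation would be a false negative. It fades out by 75 mM KCl in your cool, pH 7.8 buffer, but is strong in 100 mM at 37 °C and pH 7.0, probably because actin then forms more nuclei for the complex to stabilise. Keep your salt and move both assays to that temperature and pH, adjusting the buffer after warming. Check that actin alone still has a measurable lag. Add an unseeded control at 25 mM KCl, pH 7.8 and 20 °C to verify that your complex can nucleate, and confirm any stimulation by counting filaments with TIRF.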